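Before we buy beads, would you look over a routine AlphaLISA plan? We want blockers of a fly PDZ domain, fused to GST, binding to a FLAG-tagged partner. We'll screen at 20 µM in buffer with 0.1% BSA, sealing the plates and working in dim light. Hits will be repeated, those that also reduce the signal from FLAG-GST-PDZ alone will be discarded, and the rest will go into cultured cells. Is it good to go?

The step I'd pause over is the discard, where the protein you are trying to hit doubles as the detector of false hits. A reagent used that way has two possible reasons to respond: the measurement has been disrupted, or the compound has found its target.

A molecule sitting in the PDZ groove could bind FLAG-GST-PDZ just as well, and might change how these fusions, which dimerise through GST, associate and link beads. That route is speculative. Real binders can inhibit dual-tagged targets in HTRF, on limited evidence, and I only suspect it in AlphaLISA. If it does occur, you would throw away true blockers before they ever reached a cell.

The plan needs one more control, since losing signal without the partner doesn't show that a hit is false. Hold those compounds and titrate them against FLAG-GST with no PDZ domain, at the same protein concentration as FLAG-GST-PDZ and with the same beads and buffer. Discard those that inhibit it at doses like those active in the screen. Where FLAG-GST is unmoved, keep the compound and use SPR or thermophoresis to see whether it binds the PDZ domain cleaved from GST.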